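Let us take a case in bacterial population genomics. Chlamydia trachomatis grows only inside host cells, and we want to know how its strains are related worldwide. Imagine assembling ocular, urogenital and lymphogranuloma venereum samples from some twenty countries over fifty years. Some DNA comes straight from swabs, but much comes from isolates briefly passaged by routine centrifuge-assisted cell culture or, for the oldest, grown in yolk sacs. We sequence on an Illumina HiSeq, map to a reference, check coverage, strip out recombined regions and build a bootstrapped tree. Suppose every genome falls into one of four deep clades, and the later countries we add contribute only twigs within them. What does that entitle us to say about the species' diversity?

A genome tree describes the strains that reach the sequencer, so we should ask whether growing them first could have filtered out a lineage. Culture does favour strains that grow readily, but centrifuge-assisted infection recovers ocular, urogenital and lymphogranuloma venereum strains alike. Our swab genomes also bypass that filter, and they fall into the same clades. Brief passage or yolk-sac growth may add a few mutations, which is trivial beside the thousands of differences separating deep branches. Strains of this species are also roughly 99% identical or more, so a new clade would still map to our reference.

We are therefore entitled to say that the widely circulating diversity of C. trachomatis is organised into four deep lineages of clonal descent, and that our sampling has largely saturated at that depth. When new countries repeatedly add only twigs, another common, widespread lineage becomes unlikely, although no finite collection excludes a rare or local one. We should expect further sampling mainly to reveal new variants and recombinants among the four groups we already have.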